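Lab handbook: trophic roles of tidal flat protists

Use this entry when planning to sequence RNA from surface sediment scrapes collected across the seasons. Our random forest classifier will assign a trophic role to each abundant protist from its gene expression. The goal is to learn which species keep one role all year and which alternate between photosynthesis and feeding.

Species profiles arise by matching mixed transcripts to a reference database. In coastal plankton, changing that reference changes some dinoflagellates' predicted modes, so check sediments and our classifier too.

1. Bin identically against two databases containing your species, because one cannot reveal this dependence.
2. Compare samples classifiable in both. Keep both labels when they differ, since neither is thereby proved right.
3. Check calls against photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy expression, because matching calls can be wrong.
4. Report a predicted switch only when both runs show it and expression fits. Otherwise, enter "unresolved".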